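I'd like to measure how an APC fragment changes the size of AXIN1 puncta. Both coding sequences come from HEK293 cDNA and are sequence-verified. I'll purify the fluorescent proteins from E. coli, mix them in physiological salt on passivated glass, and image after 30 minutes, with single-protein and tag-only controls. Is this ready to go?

AXIN1 puncta and HEK293 in one message made me pause, because a cell line's resident viral protein can create clusters that get mistaken for natural assemblies. In those cells, adenoviral E1B-55k can bundle even endogenous AXIN1, APC, DVL2 and tankyrase into one perinuclear aggregate of 1–4 µm. Labs see this unevenly and position isn't diagnostic, so anyone imaging that line should check by co-staining, score the bodies separately, and confirm by knockdown and in E1B-free cells.

But E1B-55k has to be present to gather anything. All you are taking from HEK293 is two verified coding sequences. Your proteins will be made in bacteria, so none of the viral protein can reach the slide. Run the experiment as written, and compare sizes with and without APC against the controls you already have.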